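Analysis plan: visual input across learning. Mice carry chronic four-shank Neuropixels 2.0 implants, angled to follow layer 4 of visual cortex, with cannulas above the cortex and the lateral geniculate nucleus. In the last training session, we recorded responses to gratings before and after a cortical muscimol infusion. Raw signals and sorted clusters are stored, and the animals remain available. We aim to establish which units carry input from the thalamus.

The infusion surrounds thalamic terminals, whose firing can drop about 80%, so requiring stable rates would discard real inputs. We will instead seek units that keep firing where their neighbors are nearly silent, comparing after/before rate ratios. Candidates must also show, in their multichannel average, a second peak exceeding 1 ms and roughly 100 µm of shank. In a further session, we will identify candidates afresh and confirm those abolished by geniculate silencing. Because findings differ between laboratories, we will measure how much muscimol suppresses our own confirmed axons.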